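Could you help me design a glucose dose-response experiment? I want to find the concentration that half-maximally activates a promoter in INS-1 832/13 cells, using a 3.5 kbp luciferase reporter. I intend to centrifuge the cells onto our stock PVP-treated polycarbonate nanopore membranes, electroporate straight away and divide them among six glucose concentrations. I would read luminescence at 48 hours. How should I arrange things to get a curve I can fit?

First, have those membranes coated with about 12 nm of alumina, by atomic layer deposition at 90 °C. Your curve depends on getting reporter into the cells, and freshly spun INS-1 cells receive very little through PVP-treated polycarbonate. You could end up fitting background noise and calling the promoter unresponsive. Fibronectin does about as badly on this schedule, while alumina gives dramatically more delivery.

Choose 200 nm pores at about 0.6% porosity. Centrifuge for one minute at 200g, rest the membrane on 0.2 mg/ml reporter in Milli-Q water, and space the electrodes by 0.5 mm. Run two trains of 40 seconds each, using 200 µs pulses of 28 V at 40 Hz.

Pool the pulsed cells before dividing them, so that every glucose concentration starts with the same delivery. Expect fewer cells at 48 hours than in untreated wells, and count them in parallel wells. Subtract the luminescence of untransfected cells, express the signal per cell, and fit your curve to independent runs made on the alumina-coated membranes.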